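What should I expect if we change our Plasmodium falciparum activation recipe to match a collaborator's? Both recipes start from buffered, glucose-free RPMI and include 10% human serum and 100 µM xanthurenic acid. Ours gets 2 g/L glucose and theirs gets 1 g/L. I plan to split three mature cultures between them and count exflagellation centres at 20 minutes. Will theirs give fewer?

**Best answer:** You are varying an ingredient that another ingredient also contains. Such overlap hides an effect when it lifts a condition meant to be deficient towards sufficiency. In gene rescue experiments, for example, control marrow cells can regain DNA methylation in culture, probably through their own remaining enzyme, so the added gene seems to do less. In your assay, the roughly 500 µM glucose from 10% serum would conceal the requirement in an arm given no glucose. That experiment needs 0.1% serum, as serum-free counts are unreliable.

But your lower dose is already about 5.6 mM, and the response levels off near 0.3 mM. Both recipes are far onto the plateau before any serum goes in, so there is no shortage for it to conceal.

Expect similar counts, within ordinary scatter. Keep the 10% serum, compare the recipes within each culture, and take agreement to mean that either will serve.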